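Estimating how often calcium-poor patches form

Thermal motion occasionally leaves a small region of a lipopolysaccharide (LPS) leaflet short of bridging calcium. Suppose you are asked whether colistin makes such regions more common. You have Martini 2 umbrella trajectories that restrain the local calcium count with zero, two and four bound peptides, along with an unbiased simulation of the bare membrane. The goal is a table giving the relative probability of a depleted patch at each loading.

Relative probability follows from exp(−ΔF/RT), so an error of about 6 kJ/mol changes the answer tenfold. Converting converged profiles directly is risky. In Martini 2, removing calcium can freeze nearby sugars, ions and water, even without peptide. With more colistin, less depletion is needed. Your table could therefore compare a frozen patch with a fluid one and rank the loadings backward.

First, put all windows on the scale ξ = N/(πr²), where N is a smoothly switched calcium count in a membrane-spanning cylinder. A radius near 1.2 nm covers a small aggregate. Count phosphates as well, because they tend to leave with calcium.

Next comes the decisive inspection. For every window, average separate lateral density maps of calcium, LPS core and headgroup water over the same duration, such as the last microsecond. Moving beads smear out, while frozen ones form distinct spots. Water is the clearest indicator, since even unfrozen LPS moves slowly.

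Using those frames, calculate RMSF = √⟨|x − ⟨x⟩|²⟩, the root mean square fluctuation of each lipid A phosphate position x. Plot its mean against ξ for each loading. Freezing begins where maps sharpen and RMSF falls from the unbiased bare-membrane level. Early and late blocks reveal when it develops.

Now construct the profiles, shade frozen ranges, and fit F = k(ξ − ξ₀)² + c near each minimum. Here ξ₀ is the preferred density, and lower k means easier displacement. Tabulate probability ratios only within the range where every loading remains mobile. If that range is absent, or k rises with freezing, state that the data cannot disentangle the two effects.

Finally, test the trend's direction in atomistic runs with and without colistin, inspected identically. Evidence for this behavior comes from one composition and may not extend to Martini 3. Excluding frozen windows is only a precaution, and freezing is not a proven artifact, since polymyxins also order real LPS.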